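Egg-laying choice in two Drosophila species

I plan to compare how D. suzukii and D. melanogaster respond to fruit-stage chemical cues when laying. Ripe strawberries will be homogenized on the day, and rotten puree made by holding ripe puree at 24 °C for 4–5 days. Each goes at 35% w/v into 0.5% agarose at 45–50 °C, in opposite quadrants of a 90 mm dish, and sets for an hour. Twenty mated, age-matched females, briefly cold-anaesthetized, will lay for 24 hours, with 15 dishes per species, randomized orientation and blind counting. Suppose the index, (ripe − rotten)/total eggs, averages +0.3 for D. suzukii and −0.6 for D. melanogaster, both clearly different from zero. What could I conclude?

The indices correspond to about 65% of D. suzukii eggs on ripe puree and 80% of D. melanogaster eggs on rotten puree.

Puree in agarose lacks the skin and firmness of real fruit, which could alter preferences. However, the question concerns chemical cues, and largely removing mechanical differences is what isolates them. Both sides share the same agarose concentration, and both species face the same choice. Residual texture differences would have to outweigh days of fermentation, with its sugar loss and accumulation of ethanol and acids, which is unlikely. Brief warming may remove some volatiles, but should leave much of that contrast intact.

Cues could also mix over 24 hours. Small solutes diffuse roughly a centimetre in that time, blurring the borders while leaving quadrant interiors distinct. Shared odours would likewise tend to weaken preferences, and would not readily create opposite ones.

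The results would support a species difference in response to fruit-stage chemistry: D. suzukii moderately prefers ripe strawberry, while D. melanogaster strongly prefers rotten, even without intact fruit. The preference is relative, so it does not separate attraction from avoidance or smell from taste, and its strength on whole fruit may differ.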